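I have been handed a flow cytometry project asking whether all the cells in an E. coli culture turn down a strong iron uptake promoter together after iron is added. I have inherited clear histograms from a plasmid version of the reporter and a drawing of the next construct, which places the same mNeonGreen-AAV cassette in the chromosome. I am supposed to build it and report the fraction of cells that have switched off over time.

If I simply built this, I could end up scoring active cells as off. Those histograms only show that the AAV degradation tag works on a plasmid. At one copy, it could bury the whole population in autofluorescence. I'll start with the gentler ASV tag, since mNeonGreen is so easily destabilized that I should still get a half-life near an hour. Reports from different labs disagree, so before setting gates I'll run nonfluorescent cells and an untagged integrant at the same locus, then measure how fast my reporter fades after translation stops.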